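A normalised value can move just because its reference behaves unexpectedly. Today's reading gave an example. The inhibitor CHIR99021 can deplete its target enzyme, GSK3β, in cultured cells, for unknown reasons. Phosphorylated enzyme divided by total enzyme can then rise with no extra phosphorylated protein. I should understand both halves of any quotient before interpreting it.

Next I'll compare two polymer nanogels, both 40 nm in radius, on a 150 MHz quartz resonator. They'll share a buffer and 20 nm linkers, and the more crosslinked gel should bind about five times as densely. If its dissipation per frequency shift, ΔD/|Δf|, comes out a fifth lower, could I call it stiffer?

My equivalent of total enzyme is |Δf|, which will also differ between samples. For tethered vesicles near 35 MHz it tracks coverage, but ΔD follows coverage^0.85. Their ratio slides as |Δf|^−0.15 without levelling off, so fivefold binding alone would explain my supposed stiffening. At my frequency, that's only a suspicion.

A blot can be rescued by an independent loading control, but a better measure of coverage wouldn't straighten this curve. I'll zero before binding and check the slopes of log ΔD against log |Δf|. If they share a value β, I'll compare a in ΔD = a|Δf|^β. Otherwise I'll compare ΔD at equal |Δf|. Linear extrapolation I'll keep for directly adsorbed particles.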